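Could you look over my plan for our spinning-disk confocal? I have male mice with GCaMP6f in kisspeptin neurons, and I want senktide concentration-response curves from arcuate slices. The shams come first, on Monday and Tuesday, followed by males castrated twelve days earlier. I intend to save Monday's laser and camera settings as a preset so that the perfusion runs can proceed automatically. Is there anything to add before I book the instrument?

Before saving that preset, try your highest senktide concentration on slices from both groups. Castration can raise these cells' resting fluorescence severalfold despite apparently unchanged GCaMP6f protein, and it strengthens the senktide response. Monday's settings could make the camera's ceiling look like the plateau of your curve. The size of the gap is uncertain, so measure it on your confocal. If avoiding saturation leaves shams too noisy, use separate, measured laser powers that equalize resting brightness, with exposure and gain unchanged. Confirm that no cell reaches the maximum pixel value.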